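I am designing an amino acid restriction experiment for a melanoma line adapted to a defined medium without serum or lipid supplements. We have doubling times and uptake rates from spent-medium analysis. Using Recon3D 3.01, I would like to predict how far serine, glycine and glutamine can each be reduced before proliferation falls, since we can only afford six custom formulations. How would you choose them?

Your choices depend on a baseline that grows on the actual medium, and this release needs a repair to do that. It cannot synthesise Rtotal, Rtotal2 or Rtotal3, the generic acyl groups in its phospholipids. With sinks closed, every formulation gives zero growth. With defaults, a triglyceride sink donates carbon and energy, which could make glutamine look more dispensable than it is.

1. Close sinks, demands and uptake other than medium and oxygen, leaving secretion unchanged.
2. Introduce the cytosolic reaction stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA. These proportions are assumed, so use measured ones if possible, conserving CoA.
3. Link Rtotal-CoA reversibly, one to one, with both Rtotal2-CoA and Rtotal3-CoA.
4. Test every donor with a temporary demand, avoiding the linoleate isomer, which humans cannot make. Confirm phospholipid synthesis and growth, and rule out ATP or carbon production without uptake.

Now apply your measured rates and lower each amino acid's uptake stepwise. Choose formulations bracketing any predicted decline. These are candidates to test, since the repair only establishes feasibility and uptake does not translate directly into concentration.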